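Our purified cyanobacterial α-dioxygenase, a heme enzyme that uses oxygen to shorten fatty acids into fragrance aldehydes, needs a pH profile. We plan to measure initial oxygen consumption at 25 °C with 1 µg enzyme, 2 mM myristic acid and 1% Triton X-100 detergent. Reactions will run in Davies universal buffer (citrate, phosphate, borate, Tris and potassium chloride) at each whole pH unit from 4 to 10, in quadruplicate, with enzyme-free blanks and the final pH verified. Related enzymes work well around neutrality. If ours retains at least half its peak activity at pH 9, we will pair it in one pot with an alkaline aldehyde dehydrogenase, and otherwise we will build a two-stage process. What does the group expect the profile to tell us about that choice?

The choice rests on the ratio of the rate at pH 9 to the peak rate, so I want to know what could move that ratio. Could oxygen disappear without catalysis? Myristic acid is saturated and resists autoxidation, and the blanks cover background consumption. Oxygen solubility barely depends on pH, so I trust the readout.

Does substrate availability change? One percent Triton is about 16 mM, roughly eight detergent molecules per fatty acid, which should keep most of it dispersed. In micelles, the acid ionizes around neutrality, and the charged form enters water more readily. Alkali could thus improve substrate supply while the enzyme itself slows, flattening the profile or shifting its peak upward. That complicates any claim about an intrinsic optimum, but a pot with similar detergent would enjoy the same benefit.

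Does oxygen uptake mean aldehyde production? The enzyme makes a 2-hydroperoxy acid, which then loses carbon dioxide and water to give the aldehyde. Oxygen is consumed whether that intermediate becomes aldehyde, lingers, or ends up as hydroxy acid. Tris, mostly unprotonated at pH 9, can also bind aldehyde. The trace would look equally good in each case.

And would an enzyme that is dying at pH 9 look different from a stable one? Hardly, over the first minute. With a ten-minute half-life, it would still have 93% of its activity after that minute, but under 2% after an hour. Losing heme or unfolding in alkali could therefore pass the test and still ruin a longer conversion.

Those possibilities would make a pass too generous, but could a failure also be false? Every rate is measured amid four buffering substances whose charges shift with pH. If one form inhibits the enzyme, the ratio would partly describe the buffer, and enzyme-free blanks would look normal.

I cannot get from the recipe to the direction or size of that effect. It took experiments on α-dioxygenases to show that phosphate often depresses their activity, and that Davies buffer can confine it to about pH 7 even when the enzyme works well at 9. Few homologues are characterized, so the support is thin.

My forecast, with moderate confidence, is an artificially sharp neutral peak that would push you toward two stages. Base the choice on single buffers at 0.1 M: acetate through pH 6, Tris at 7 to 9 and glycine at 9 to 10, using the overlap to detect buffer effects. If pH 9 passes, confirm aldehyde yield over the intended process time before committing to one pot.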